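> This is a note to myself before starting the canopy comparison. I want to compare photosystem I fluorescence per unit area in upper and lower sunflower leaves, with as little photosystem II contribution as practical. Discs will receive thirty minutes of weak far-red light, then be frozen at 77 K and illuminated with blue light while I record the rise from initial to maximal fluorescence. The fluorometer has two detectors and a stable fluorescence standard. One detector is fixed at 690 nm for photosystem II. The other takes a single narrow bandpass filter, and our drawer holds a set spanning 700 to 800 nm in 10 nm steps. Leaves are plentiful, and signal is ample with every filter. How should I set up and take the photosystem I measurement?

The natural choice is 730 or 740 nm, where leaf photosystem I emission is known to peak at 77 K. That assumes the brightest wavelength is also the purest. With ample signal everywhere, only the ratio between the photosystems matters, and it has not been measured.

Photosystem II has a vibrational sideband extending beneath the photosystem I peak. If this falls away faster than the photosystem I tail, a filter at 760 nm or beyond would be cleaner. Conversely, photosystem I is so bright when frozen that its peak could still win. Filters at 700 and 710 nm are poor candidates because they lie near the main photosystem II bands and suffer more reabsorption, which varies between sun and shade leaves. Among the longer filters, general knowledge gives no confident winner.

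The planned induction offers a test. At 77 K, the rise comes essentially from photosystem II centres closing, so the fractional rise through each filter reports how much signal depends on photosystem II. This includes both its own emission and energy passed to photosystem I. No filter removes the latter, so some rise should remain even at the best wavelength.

The far-red treatment might close centres beforehand, but weak far-red mainly drives photosystem I and oxidizes plastoquinone, so it can stay. Reopening is negligible at 77 K, meaning each disc gives one induction, which is affordable with plentiful leaves.

The filter should therefore be chosen by a short trial from 720 to 800 nm, using fresh replicate discs from both canopy levels. The one with the smallest ratio of variable to maximal fluorescence across both leaf types should serve throughout, with fixed illuminated area and readings normalized to the standard. For each disc, the long-wavelength signal is then plotted against the simultaneous 690 nm signal during the rise, and the line extrapolated to zero at 690 nm, since even initial fluorescence contains a photosystem II share. That intercept is the value to report, as a reasonably secure estimate of directly excited photosystem I fluorescence per unit area.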